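A test tuned on strong responders can leave weaker ones at background, so that "less" reads as "none". In sparse labelling of mouse neurons, a dilute driver vector switches on a fluorescent one. The dilution that suits the hippocampus leaves infected cerebellar Purkinje cells dark, probably because they need more driver to cross the switching threshold.

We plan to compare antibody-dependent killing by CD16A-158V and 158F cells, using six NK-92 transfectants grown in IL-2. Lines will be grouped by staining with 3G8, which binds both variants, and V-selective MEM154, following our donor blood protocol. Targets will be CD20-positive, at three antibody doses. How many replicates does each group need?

Replication cannot repair groups defined by a test borrowed from cells that may respond more strongly. Donor NK cells correspond to the hippocampus, and transfectants to Purkinje cells. V transfectants can be clearly 3G8-positive yet weak with MEM154, probably because they carry far less receptor. They would join the F group and blur any real difference.

Weak staining therefore does not establish F, even when donors type correctly. Extra driver helps the neurons, but extra antibody adds no receptor, so settle the groups another way.

1. Confirm surface expression with 3G8.
2. Sequence amplified cDNA from each line, covering residues 48 and 158.
3. Include parental cells, which retain their own FCGR3A gene, and a control without reverse transcriptase.
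4. Group the lines by sequence, and only then calculate replicates.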